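Anyone tuning a bacterial gene would assume that a table of start-codon strengths applies to it. Yet I read that strengths measured on one gene can shift severalfold on another, and even swap order, probably through RNA folding and neighbouring starts. Choosing from the table can exclude the useful variant.

My other reading concerns RNA probes that light up when cut. Intact probe is faint in solution but can shine in a gel, probably because its quencher gets modified, so a solution-based correction understates cleavage. Both numbers look like constants but belong to where they were measured.

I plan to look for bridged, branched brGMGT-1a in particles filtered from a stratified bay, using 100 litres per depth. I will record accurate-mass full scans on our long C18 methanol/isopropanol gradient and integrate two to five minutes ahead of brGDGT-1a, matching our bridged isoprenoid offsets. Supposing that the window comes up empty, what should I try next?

My instinct would be to concentrate the extracts. But my window is another number imported from different material, and it will predict that material's behaviour. The isoprenoids are my reference gene, and the window is my shortlist, which may exclude just what I want. More sample would only make a false absence more convincing. Unlike an untested codon, though, the answer may already be in my files.

Branched brGMGT-1a does not share the isoprenoids' head start. It gives a double peak about 0.4 and 0.7 minutes after brGDGT-1a, an unexplained observation from one method. So I will first re-extract m/z 1019.994 at 3 ppm, beginning with the minute after the 1022.010 peak and then scanning the rest. I will reinject for MS/MS of any candidates, looking for suppressed loss of a whole alkyl chain to rule out brGDGT-1b, and check the offsets with a characterised extract.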